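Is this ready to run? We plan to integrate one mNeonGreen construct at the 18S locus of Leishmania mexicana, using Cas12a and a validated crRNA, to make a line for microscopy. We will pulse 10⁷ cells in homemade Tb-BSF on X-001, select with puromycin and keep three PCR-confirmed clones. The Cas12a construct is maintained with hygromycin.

A marker clash would spoil selection, but your two constructs use different drugs. The other thing that catches the eye is a low-yield delivery step, which hurts whenever the product must contain a great many independent successes. Large pooled libraries lose coverage in Tb-BSF, and are better built by pairing cutting with the Lonza Basic Parasite kit at 10⁸ cells per cuvette. For unknown reasons, that is about 20-fold more efficient.

You have only one construct, though, so there is no diversity to preserve. Even at one transfectant per 1,400–2,000 cells, you can expect thousands, and you want three. Tb-BSF is entirely adequate for this. Go ahead with your single cuvette, add puromycin after six hours, and pick your clones as usual.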